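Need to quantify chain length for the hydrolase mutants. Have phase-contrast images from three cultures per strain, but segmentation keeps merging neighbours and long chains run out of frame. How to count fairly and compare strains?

Count cells per chain by hand on blinded, randomly chosen fields, aiming for about 200 chains per culture. Decide beforehand how to score dividing cells, and record unresolvable clumps separately.

Don't discard chains leaving the frame, because that selects against long ones. Record them as "at least n cells" and compare the fraction reaching a threshold, say eight cells. Sample chains whose uppermost end lies in a central box, with margins wider than that threshold length, so each can be classified.

For full distributions, reimage diluted cultures at matched OD as stitched tiles on agarose pads, without vortexing. A membrane stain and Omnipose should reduce merging.

Plot each culture separately and compare the three values per strain by Welch's t-test or ANOVA, since cultures are your replicates.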